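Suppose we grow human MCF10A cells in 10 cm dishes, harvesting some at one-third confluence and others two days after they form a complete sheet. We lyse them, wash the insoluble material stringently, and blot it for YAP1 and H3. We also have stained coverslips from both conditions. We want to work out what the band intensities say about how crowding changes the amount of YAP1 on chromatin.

Let B be the YAP1 bound in living cells, r the fraction surviving extraction, and C the contaminating YAP1. The pellet signal is proportional to rB + C.

Harsh washing shrinks C, but it can also shrink r, because YAP1 binds indirectly. Differences in B then fade. H3 cannot correct this, since histones stay regardless. For nuclear-versus-cytoplasmic localization, ordinary fractionation generally retains enough, provided immunofluorescence agrees. If nuclear YAP1 blots as soluble, or washes are harsh, we must raise r before opening the cells. This requires a cell-permeable, cleavable crosslinker such as DSP, with reductants withheld until the end.

1. To raise r, rinse away medium and apply fresh 1 mM DSP, diluted from DMSO into 6 mL PBS, for 30 minutes at room temperature.
2. To stop the reaction, add 180 µL of 1 M Tris pH 8.0 for 15 minutes, followed by three PBS rinses.
3. To lower C, extract with 400 µL of 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, containing RNase and protease inhibitors. Spin for 10 minutes at 15,000 × g and 4°C.
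4. To remove guanidine, rinse five times with 400 µL PBS, resuspend, and spin for 2 minutes at 10,000 × g.
5. To undo the links, sonicate in LDS buffer with DTT and heat for 10 minutes at 70°C.

Because C may include other insoluble material, nuclease release is more specific. Before step 5, sonicate in 100 µL guanidine-free lysis buffer, add 2 mM CaCl₂ and gel-titrated micrococcal nuclease, and incubate for 30 minutes at 37°C. Spin for 30 minutes at 20,000 × g. Blot equal cell equivalents of both fractions, expecting roughly half the YAP1 in solution and H3 in the pellet.

Retention varies among labs without known cause, and support is chiefly qualitative. Test the reasoning by omitting DSP from one dish, probing for actin depletion and comparing with the coverslips.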